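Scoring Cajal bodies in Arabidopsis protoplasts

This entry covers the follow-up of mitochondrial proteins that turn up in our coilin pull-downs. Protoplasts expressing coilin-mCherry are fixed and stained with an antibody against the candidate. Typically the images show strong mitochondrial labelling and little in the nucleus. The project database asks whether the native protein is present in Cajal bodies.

Complete these steps before entering a negative, since staining can succeed elsewhere and fail within a nuclear body.

1. Fuse GFP to the candidate, deleting its mitochondrial presequence but retaining the antibody's epitopes. Otherwise import may keep it out of the nucleus.
2. Express it with and without coilin-mCherry in your first run. GFP locates the protein independently of staining.
3. Use the same candidate antibody and protocol, with a far-red secondary. Anti-coilin would test penetration but miss masking of the candidate.
4. Confirm that diffuse fusion stains, which shows the construct is recognised. Include dim cells and expose endogenous samples separately, because overexpression can dwarf native signal.
5. Calculate (body − background)/(nearby nucleoplasm − background) for GFP and antibody. Matching enrichment lets you record your negative as "no detectable enrichment".
6. Enter "undetermined" if only GFP is enriched or the fusion never arrives, since detection is unproven. Consider another fixation or antibody, repeating this control, or tag the native gene.

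Fusion in a body does not prove native recruitment. Evidence for this failure is thin and the remedies are untested, so check each antibody yourself.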